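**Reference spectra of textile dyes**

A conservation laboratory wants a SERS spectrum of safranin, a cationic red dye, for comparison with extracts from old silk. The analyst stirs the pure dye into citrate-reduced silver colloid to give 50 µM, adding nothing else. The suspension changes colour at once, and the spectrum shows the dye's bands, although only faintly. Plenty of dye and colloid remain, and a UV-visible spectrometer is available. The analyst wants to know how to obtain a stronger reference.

The first thing to try is less dye in fresh colloid. With no salt present, the dye controls which aggregates form, and this can matter more than how many molecules are available. Berberine on hydroxylamine-reduced silver illustrates the behaviour: it is undetectable at 0.1 µM, strongest near 1 µM and several times weaker at 10-100 µM. That optimum cannot be assumed for another dye or particle coating, which may shift or remove the peak.

Prepare separate mixtures at 0.1, 1, 10 and 100 µM safranin, keeping the silver concentration constant. Measure them at equal age, compare the area of one resolved band, and test closer concentrations around the best. Record extinction spectra too, looking for the strongest aggregate band at long wavelength, apart from the dye's own absorption. For the berberine system this lies near 700 nm.

The colour change at 50 µM settles nothing, because overdosed colloid also aggregates. A monolayer calculation is no substitute either, since uncertainty in the particle count can move its answer more than tenfold.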